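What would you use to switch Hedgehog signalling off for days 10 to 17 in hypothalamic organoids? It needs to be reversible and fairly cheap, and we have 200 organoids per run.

I'd use vismodegib at 1 µM. It blocks Smoothened, is stable in culture and washes out. Even at 2 mL per organoid with four feeds, you need less than 1 mg per run.

1. Make a 10 mM stock in DMSO and freeze aliquots at -20 °C.
2. On day 10, wash out any SHH, SAG or purmorphamine, since Smoothened agonists compete with the inhibitor.
3. Add it to bulk medium and replace every two days, keeping a matched DMSO group.
4. On day 17, wash three times, move to fresh plates and change the medium again the next day. A cell strainer makes washing pooled organoids quick.
5. Check GLI1 and PTCH1 by qPCR on days 12, 17 and 20. Expect recovery over a few days, more slowly in Matrigel.

Pilot 0.3, 1 and 3 µM on a few organoids and take the lowest dose that fully suppresses GLI1. Stain for NKX2.1 and PAX6 too, because fate changes can persist after signalling returns.

SANT-1 at 100 nM to 1 µM is a good cheap alternative and a useful second compound for confirming a phenotype. The 5E1 antibody is better if you specifically want to block secreted ligand, but it costs more and penetrates less well. I'd skip cyclopamine, which is less potent and less soluble.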